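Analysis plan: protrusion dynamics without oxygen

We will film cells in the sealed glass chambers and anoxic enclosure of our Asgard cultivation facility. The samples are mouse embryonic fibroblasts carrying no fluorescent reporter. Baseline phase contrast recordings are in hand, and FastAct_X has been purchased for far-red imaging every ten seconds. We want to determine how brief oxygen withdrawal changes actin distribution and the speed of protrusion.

Probe selection would need revisiting for Asgard cells, because performance in eukaryotes does not carry over to them. Lokiarchaeum, for example, labels well with original FastAct and very poorly with FastAct_X. Our samples are mouse cells, to which that ranking does not apply.

We will therefore keep FastAct_X at the manufacturer's recommended dose and incubation. Speed will be calculated from kymographs as edge advance divided by time, averaged per cell, and compared between oxygenated and anoxic chambers across independent cultures. Dye-free chambers will provide the standard check for staining effects.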